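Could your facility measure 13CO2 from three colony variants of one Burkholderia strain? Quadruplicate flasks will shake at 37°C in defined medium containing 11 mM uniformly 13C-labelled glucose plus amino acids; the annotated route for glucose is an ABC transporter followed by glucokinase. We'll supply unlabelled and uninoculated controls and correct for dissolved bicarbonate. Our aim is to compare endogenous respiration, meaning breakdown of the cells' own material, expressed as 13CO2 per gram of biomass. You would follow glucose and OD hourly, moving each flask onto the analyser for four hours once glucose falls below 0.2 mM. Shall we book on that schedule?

For 13CO2 to report breakdown of the cells' own material, the cells must be the only substantial source of labelled carbon during the measurement. Glucose below 0.2 mM shows that glucose has gone from the medium. Does it show that its carbon has gone too?

If the ABC transporter and glucokinase were the only route, that would be a fair approximation. But many Burkholderia also oxidise glucose in the periplasm to gluconate and 2-ketogluconate, which can accumulate outside the cell and be consumed later. An annotation for one route does not exclude the other. A glucose assay could therefore read nearly zero while millimolar labelled acids remain, and the four-hour window would capture their consumption. Colony variants could well differ in this oxidation, creating an apparent difference in endogenous respiration.

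Would the controls reveal that? Unlabelled cultures establish natural isotope abundance, uninoculated flasks show abiotic background, and the bicarbonate correction accounts for retained CO2. None distinguishes labelled gluconate from labelled biomass as the source. Hourly OD cannot settle it either, since amino acids may sustain growth, and cells can oxidise substrate without growing.

Could we simply wait longer? The delay needed might differ between variants, and the cells would meanwhile spend the reserves of interest. Removing the medium is more direct. It also removes leftover amino acids, which could spare those reserves. Washing risks disturbing the cells, but brief, warm, identical handling is a smaller uncertainty than an unknown supply of external food.

The amino acids raise one further issue. They contribute unlabelled carbon to biomass, so variants that incorporate different amounts could release different quantities of 13CO2 per gram at the same respiration rate.

I would book a modified schedule. At the glucose threshold, quickly wash each culture and resuspend it in warm medium without a carbon source before starting the four hours. Keep a portion of each washed pellet to measure 13C enrichment, and use that to correct the rates if labelling differs.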